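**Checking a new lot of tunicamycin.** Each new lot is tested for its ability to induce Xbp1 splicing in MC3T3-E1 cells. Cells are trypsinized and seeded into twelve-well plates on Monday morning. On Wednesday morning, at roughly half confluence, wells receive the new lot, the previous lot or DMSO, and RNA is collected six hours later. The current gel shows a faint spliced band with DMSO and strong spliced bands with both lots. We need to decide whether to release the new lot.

1. Check the interval between seeding and dosing. In this line, attachment and spreading after a passage induce splicing, with or without trypsin. It peaks about six hours after plating and is gone by 24, so it distorts assays set up and harvested on one day. These cells had 48 hours and remained subconfluent. That response is over, and the usual comparison applies.

2. Measure the spliced band, S, and the unspliced band, U, in every lane, and calculate S/(S + U). Using a fraction limits the influence of uneven loading.

3. Take the DMSO wells as the baseline. They share their surface, plating time and harvest time with the treated wells, and a faint spliced band is compatible with resting cells. No additional recovery or time course is needed.

4. Compare the two lots at the same concentration. The previous lot serves as the positive control and shows what an active preparation should do.

5. Release the new lot if replicate wells show comparable induction. Record the DMSO fraction with the fold changes so that future checks have a reference.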